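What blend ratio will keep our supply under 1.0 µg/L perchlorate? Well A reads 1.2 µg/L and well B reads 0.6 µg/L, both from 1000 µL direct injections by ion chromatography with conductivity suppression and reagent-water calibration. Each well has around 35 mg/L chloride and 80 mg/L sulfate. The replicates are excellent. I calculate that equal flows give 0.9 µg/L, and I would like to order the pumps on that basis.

A flow-weighted average is the standard calculation, but it inherits any bias in its inputs. With injections that large, everyday anion levels distort the perchlorate peak and can take 30–50% off results near 1 µg/L, however good the replicates. The loss increases with volume and at lower concentrations, so B may be proportionally further off.

Not every lab finds this, so test yours. Spike perchlorate-free water of matching composition at 0.5, 1, 2 and 5 µg/L. At 1000 µL, divide each response by that of an equal reagent-water standard to get recovery. Divide each well's reading by the recovery at a comparable level.

Then the largest fraction from A is (limit − B)/(A − B), before any safety margin. If recoveries were 0.65 for A and 0.55 for B, the wells would hold about 1.8 and 1.1 µg/L, and no blend would comply.

Confirm both wells by mass spectrometry or matrix-matched calibration before ordering. For routine monitoring, choose an injection volume giving 85–115% recovery and sufficient sensitivity.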